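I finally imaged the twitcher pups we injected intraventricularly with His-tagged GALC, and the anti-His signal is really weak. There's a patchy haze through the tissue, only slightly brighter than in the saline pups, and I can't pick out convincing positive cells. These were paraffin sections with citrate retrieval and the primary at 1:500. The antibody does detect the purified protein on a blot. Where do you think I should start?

I'd start by staining spare sections with an anti-GALC antibody validated for paraffin, because the His detection is the likeliest weak link. Anti-His antibodies often perform poorly in fixed tissue, and terminal tags can be trimmed off in lysosomes while the enzyme remains active. A blot of purified protein tests neither problem. Twitchers have essentially no endogenous GALC protein, so your saline pups make a good negative control.

Retrieval and sensitivity come next. Compare citrate with Tris-EDTA at pH 9 for about 20 minutes, and try the primary at 1:100, 1:250 and 1:500 overnight at 4°C. Polymer HRP with DAB adds sensitivity and avoids autofluorescence, including that of globoid cells. Quench endogenous peroxidase and include a section without primary. If your antibody is a mouse monoclonal, the haze could be the secondary binding endogenous IgG, so use a rabbit primary or a mouse-on-mouse kit.

The other possibility is that little enzyme was in the cells, through a missed injection or collecting too early or too late. Look at the needle track, ventricular lining and choroid plexus first, since exposure should be highest there. Signal confined to those areas or to vessels suggests limited penetration or early collection. If they're blank too, you need a positive control, ideally a brain collected an hour or so after direct injection into the tissue, or a pellet of GALC-loaded cells, fixed and embedded identically. A blank control implicates the staining, while a good one points to delivery or timing. GALC staining without His staining in your pups means the tag is lost or hidden.

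If neither antibody convinces, measure GALC activity in unfixed homogenates, or try the modified X-gal stain for GALC on lightly fixed cryosections. Neither will work on your paraffin blocks, so with the next litter, snap-freeze one hemisphere and fix the other for cryosections. Ventricular enzyme can take a couple of days to show in neurons, and the timing for GALC in pups is uncertain, so spread collections over about 24, 48 and 96 hours. A little Fast Green in the injectate lets you see the ventricles fill in newborn pups and identify misses immediately.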